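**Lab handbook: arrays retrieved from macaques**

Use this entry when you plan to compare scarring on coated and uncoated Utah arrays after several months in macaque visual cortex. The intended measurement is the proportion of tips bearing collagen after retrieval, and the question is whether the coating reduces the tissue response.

A raw count could blame a coating for tissue that predates the implant. In humans, explanted Utah tips can carry native pia. Vessel matching has not been validated in macaques, so use it as a first approach, with the check in step 3.

1. Photograph the cortex before insertion, because you will need its vessel pattern.
2. Take side and tip-facing second-harmonic images before cleaning, which could strip the evidence. Excite at 920 nm, detect around 460 nm and overlap tiles by 10%.
3. Superimpose traced vessels and the electrode grid on the photograph, since collagen signal cannot separate pia from scar. Check that the traces fit the implant site better than neighbouring cortex.
4. Plot spike amplitudes in matched areas through the last session. Large spikes count against failed penetration. Keep these electrodes in the dataset, since the array may have backed out while implanted.
5. Compare coatings using two categories, pia-containing tissue (which may also hold scar) and collagen-rich tissue of undetermined origin. Put coverings without vessels in the second.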